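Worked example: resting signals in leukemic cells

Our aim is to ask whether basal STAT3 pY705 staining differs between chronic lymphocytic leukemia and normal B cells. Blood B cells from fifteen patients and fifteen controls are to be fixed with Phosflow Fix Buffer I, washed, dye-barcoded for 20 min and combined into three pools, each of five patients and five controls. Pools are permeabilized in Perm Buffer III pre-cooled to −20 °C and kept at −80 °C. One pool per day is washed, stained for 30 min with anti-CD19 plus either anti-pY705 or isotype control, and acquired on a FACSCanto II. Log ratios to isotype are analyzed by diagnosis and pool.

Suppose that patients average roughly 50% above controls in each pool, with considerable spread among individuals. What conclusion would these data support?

Your detector sees specifically bound antibody plus nonspecific binding, autofluorescence and any barcode spillover. If the groups had the same pY705 staining, their ratios to isotype should overlap within each pool, so the question is what else could separate them three times.

Daily variation in staining or cytometer response is a poor candidate. Patients and controls in a pool share the same permeabilization, antibody tube and acquisition, so a daily shift reaches both. Diagnosis is balanced across pools, pool is in your analysis, and the difference appears within each one.

Background that differs by cell type deserves more thought, since leukemic cells can differ in size and autofluorescence. Each donor's isotype accounts for much of this, although imperfectly. To create a 50% higher ratio through the denominator alone, patient background would have to be about a third lower while the pY705 tube stayed unchanged. That is unlikely when both tubes share most of that background, and you can check it in the raw values. Barcode spillover likewise enters both tubes, tending to compress ratios, and would have to track diagnosis to create a difference.

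These data would support higher average basal STAT3 pY705 staining in CLL B cells than in normal blood B cells, by roughly 50% relative to isotype, with the donor-level confidence interval giving the precision. The spread means that some patients may well fall in the control range. Increased phospho-STAT3 per cell is the natural reading, although the data don't establish a larger phosphorylated fraction of STAT3 or greater transcriptional activity.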